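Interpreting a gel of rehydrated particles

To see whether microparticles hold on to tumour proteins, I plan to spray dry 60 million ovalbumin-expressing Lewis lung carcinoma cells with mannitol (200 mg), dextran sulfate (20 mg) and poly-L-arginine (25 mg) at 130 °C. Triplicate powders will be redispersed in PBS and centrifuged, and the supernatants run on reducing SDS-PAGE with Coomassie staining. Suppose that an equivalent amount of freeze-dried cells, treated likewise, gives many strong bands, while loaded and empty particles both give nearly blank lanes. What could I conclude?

In PBS the mannitol dissolves, leaving an insoluble dextran sulfate and poly-L-arginine complex that pellets with whatever it holds. Released soluble proteins stay in the supernatant. The freeze-dried control shows that there is enough protein to detect, and the empty particles show that the carrier contributes little staining.

Could proteins escape and then precipitate, hiding the leakage? Nearly all of a very diverse mixture would have to do so, yet the control shows that many of these proteins remain soluble through drying, redispersion and centrifugation. Evaporative cooling keeps the droplets well below 130 °C, and binding to the insoluble polymers is itself the intended means of retention. Hidden leakage is therefore an unlikely explanation for an almost blank lane.

You could reasonably conclude that the particles retain most of the otherwise soluble tumour protein on redispersion in PBS, with release near or below the Coomassie detection limit. That applies to bulk protein over the time tested, since the gel does not track ovalbumin specifically.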